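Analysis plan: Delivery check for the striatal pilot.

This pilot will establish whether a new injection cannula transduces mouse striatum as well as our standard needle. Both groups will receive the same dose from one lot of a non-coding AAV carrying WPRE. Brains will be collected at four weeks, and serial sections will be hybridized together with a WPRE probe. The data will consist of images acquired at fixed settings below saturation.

Signal density will be compared directly between groups. Such comparisons can mislead when a non-coding vector is set against a coding one, because RNA without an open reading frame tends to give weaker, punctate labeling at equal delivery. Here every mouse receives the same construct, so RNA handling is common to both groups.

A blinded analyst will measure striatal density at matched levels, subtract background and average the sections for each mouse. We will report the difference between cannula and needle with its 95% confidence interval.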